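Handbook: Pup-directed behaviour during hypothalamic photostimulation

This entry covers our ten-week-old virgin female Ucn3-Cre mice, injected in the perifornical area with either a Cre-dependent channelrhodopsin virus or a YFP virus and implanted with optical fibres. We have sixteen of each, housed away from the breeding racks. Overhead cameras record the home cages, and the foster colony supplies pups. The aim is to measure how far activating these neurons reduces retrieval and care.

Every pup test is also a lesson in parenting. One unstimulated first encounter can establish care that activating these neurons no longer overrides, so recording a baseline first risks erasing the effect.

1. Keep females pup-naive, and habituate them to the room and tether without pups. Familiarisation and screening for retrievers supply the same experience as a baseline.
2. Run three sessions in the order laser ON, OFF, ON, at a fixed interval such as one day. This puts stimulation on the first encounter. Do not counterbalance, because half the cohort would begin unstimulated.
3. Give YFP females the same order and light. They show what practice alone does.
4. Place two pups aged one to four days opposite the nest. Time five minutes from first snout contact, then remove them promptly to limit learning. Stop immediately if a pup is bitten.
5. Score pups retrieved, retrieval latency, time in the nest with pups and investigation bout length. Keep non-retrievers with censored latencies, since dropping them could discard the most suppressed animals.
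6. Test the group-by-session interaction. Expect controls to improve and stimulated females to worsen in the second ON session. Finish all three sessions even if the first looks unremarkable, because there may be no overall group effect.
7. Confirm that controls did improve, and check that locomotion, viral expression and fibre placement do not explain the result.
8. Compare the groups during OFF. Suppression lingering from the first session would shrink the drop from OFF to the second ON.

This schedule cannot separate acute from cumulative effects of stimulation. Evidence for the order effect is thin, and firmer for latency than for parenting duration, so pilot both orders if you adapt it to another circuit. The reasoning does not apply to mothers or other experienced females.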